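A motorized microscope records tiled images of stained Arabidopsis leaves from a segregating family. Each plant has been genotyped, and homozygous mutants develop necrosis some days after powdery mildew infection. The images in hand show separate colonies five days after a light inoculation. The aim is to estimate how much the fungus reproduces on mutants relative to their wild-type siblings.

Conidiophores accumulate only while living cells feed the fungus. Let T(d) be the time when necrosis begins at inoculum density d, and let t be harvest time. Resistance accompanying necrosis then has a window in which to act:

W = max(0, t − T(d)).

At low density, T can exceed five days. Then W is zero, and the genotypes can give equal counts despite a real capacity for resistance. Increasing d can advance and enlarge the lesions, while increasing t lengthens the window. Therefore, inoculate all siblings at about 100 conidia/mm² and image on day seven.

Colonies fuse at this density, which makes area the appropriate denominator. For C mature conidiophores in n random leaf tiles of area a mm²:

Conidiophores/mm² = C ÷ (n × a).

Excluding dead or empty tiles would bias this upward, so retain them and calculate one value per plant. Keep a sparse group to detect resistance acting before T.

This simplified argument rests on limited evidence. Measure T in a pilot and choose t so that W is about three days.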